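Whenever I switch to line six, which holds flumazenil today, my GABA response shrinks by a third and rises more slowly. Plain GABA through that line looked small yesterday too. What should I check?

Check the flow through line six first. Plain GABA was also small through it, and a slower rise is typical of poor delivery, so flumazenil is unlikely to be the cause.

1. The line may be partly blocked by a bubble, salt deposit, kink or sticky valve. Collect its output for a minute and compare it with a good line at the same reservoir height. If it's more than about 10% lower, flush with warm distilled water, reprime, and move any flattened tubing along in the pinch valve.
2. If flow matches, the outlet may be misaligned, or there may be extra dead volume or buffer leaking in at the manifold. Run dye without a cell to watch its arrival, then realign the outlet, match tubing lengths or fix the leaking valve.
3. If delivery looks normal, an earlier compound may be leaching from the tubing. Replace the tubing and reservoir, which is usually quicker than cleaning them.

To confirm the repair, fill line six and a good line from the same GABA solution and alternate them on one cell. Amplitudes should agree within about 10%, with matching rise times. If they don't, swap the valve or manifold port.

Meanwhile, run flumazenil through a verified line, and repeat any antagonism experiments that used line six, because this fault would look like reversal of potentiation.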